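It is easy to conclude that mitochondrial disposal specifically needs calcium when the chelator BAPTA-AM stops it. Yet a customary dose can also stall autophagy, the cell's general degradation route, making the specific requirement look larger than it is.

Likewise, rising chloride in neurons given a chloride channel blocker invites dismissal as an artefact. But the drug also depolarizes them, probably drawing chloride through other routes. Both drugs appear to reach the readout by a second path.

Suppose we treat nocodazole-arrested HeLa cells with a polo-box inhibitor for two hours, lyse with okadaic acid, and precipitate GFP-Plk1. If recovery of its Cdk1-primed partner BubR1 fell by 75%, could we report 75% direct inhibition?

This readout also has two paths, and subtraction merges them. Docking depends on priming as disposal depends on autophagy. If lost priming halves recovery, a 50% block reads as 75%.

Even with nocodazole and okadaic acid, BubR1 recovery can drop indirectly by a third to over half, probably because Plk1 helps keep Cdk1 active. Labs disagree on this, so test it before reporting a figure.

1. Quantify phosphorylated PBIP1/CENP-U, which Plk1 itself primes, per unit of bait and relative to vehicle.
2. Confirm that its shifted form survives in the input, reducing dose or time otherwise.
3. Repeat with a bait verified to bind phosphopeptide but resist the compound. Directly displaced partners should stay near vehicle levels on it.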